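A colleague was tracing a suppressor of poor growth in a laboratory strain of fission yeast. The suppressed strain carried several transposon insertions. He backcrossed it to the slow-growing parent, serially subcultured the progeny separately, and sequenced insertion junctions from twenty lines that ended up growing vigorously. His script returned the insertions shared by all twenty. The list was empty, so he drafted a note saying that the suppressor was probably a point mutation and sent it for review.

Taking the intersection is what most of us would try, but it cannot support that conclusion here. Serial culture lets any faster-growing mutant take over. If losing any of several genes relieves the defect, some vigorous lines may have acquired their own suppressors without inheriting the original. More sequencing would only confirm their lack of the insertion.

With a provisional exception rate of 5%, the script would discard a causal insertion with probability 1 − 0.95^20, nearly two times in three. He should rerun it requiring seventeen lines. Three absences is the smallest binomial allowance giving over 95% retention, and only about 0.1% of unlinked segregating insertions would pass. The true rate is unknown and should be updated by genotyping more progeny.

He should then verify absences by PCR and cross each noncarrier to the original suppressed strain. Regular recovery of slow-growing spores indicates a separate suppressor and excuses the absence. Suppression mapping to the original locus weighs against the candidate. An independent disruption should confirm whichever gene survives.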